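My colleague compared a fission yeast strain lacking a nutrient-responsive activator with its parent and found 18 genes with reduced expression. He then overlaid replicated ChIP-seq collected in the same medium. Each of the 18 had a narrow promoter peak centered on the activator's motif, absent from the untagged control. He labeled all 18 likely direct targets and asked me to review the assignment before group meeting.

The assignment is sound. Overlaying peaks on expression changes becomes misleading when a responsive gene has no peak and is declared indirect for that reason. Crosslinking and antibody capture can fail at occupied sites, so such a gene, if it carried a proximal motif, would have to remain a candidate pending a different kind of test.

Here every responsive gene has a peak. No assignment depends on a negative ChIP result, and discovering additional bound sites could not move any of these genes out of an indirect category, because that category is empty. Another ChIP dataset or a footprinting experiment is unnecessary for this table.

The positive evidence is also the right kind. The peaks are narrow, lie over motifs in promoters and depend on the tag, which distinguishes them from the broad background found within heavily transcribed genes. Binding and expression were measured under matching conditions.

He should present the 18 as likely direct targets in this medium, exactly as he has labeled them.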